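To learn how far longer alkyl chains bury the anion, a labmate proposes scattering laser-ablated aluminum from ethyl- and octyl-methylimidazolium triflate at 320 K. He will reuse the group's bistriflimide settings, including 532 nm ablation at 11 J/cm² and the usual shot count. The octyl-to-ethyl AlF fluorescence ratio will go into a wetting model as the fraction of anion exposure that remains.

That ratio cannot supply the model's input. Triflate's AlF yield does not drop from ethyl to octyl, and it follows neither simulated surface exposure nor bulk fluorine density, so he could wrongly conclude that the chains cover nothing. Triflate is also 10–15 times weaker than bistriflimide. To quantify its yields, he should use about 42 J/cm², alternate each salt with the bistriflimide of the same cation, and choose shot counts from the integrated signals. For the wetting model, he should measure exposure independently, for example by low-energy ion scattering.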